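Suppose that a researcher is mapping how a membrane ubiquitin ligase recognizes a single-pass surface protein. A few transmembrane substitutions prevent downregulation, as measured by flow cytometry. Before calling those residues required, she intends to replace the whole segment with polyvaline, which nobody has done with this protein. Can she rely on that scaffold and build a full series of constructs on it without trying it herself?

No. Her plan is sound, since point mutants can resist a ligase that does not need the native side chains. But she cannot assume either that the replacement will reach the surface or that it will resist, and the next constructs depend on both answers.

She should first make one construct, with a valine stretch as long as the native segment and both flanks intact. She then stains it beside wild type and one resistant mutant, each with and without ligase.

Poor surface expression without ligase says nothing about recognition and calls for another scaffold. If the replacement is well expressed and still downregulated, the residues it changed should not be called required. Positions that were already valine have not been tested, and polyleucine, although unproven, is the first scaffold to try for them.

The larger series becomes worthwhile if the replacement reaches the surface and resists. In that event she should confirm that a different ligase still acts on it, and then build the series by restoring candidate residues.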